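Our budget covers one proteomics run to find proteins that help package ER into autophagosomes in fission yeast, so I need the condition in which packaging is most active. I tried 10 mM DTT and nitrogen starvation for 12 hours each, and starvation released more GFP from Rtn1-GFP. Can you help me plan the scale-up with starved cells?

Check that choice before spending the money. DTT can hinder the vacuolar digestion that releases GFP, so you might be discarding the better inducer.

Apply both treatments to fusion-defective *fsc1Δ* cells for 12 hours, alongside untreated controls. Using thin-section electron microscopy, count autophagosomes enclosing a membrane ring in more than 50 consistently chosen cells per condition. This measures packaging of presumed ER without requiring proteolysis. Scale up whichever gives more per cell, cross-checking vacuolar delivery by imaging your original strain. Evidence that DTT can win is limited, so let your measurements decide.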